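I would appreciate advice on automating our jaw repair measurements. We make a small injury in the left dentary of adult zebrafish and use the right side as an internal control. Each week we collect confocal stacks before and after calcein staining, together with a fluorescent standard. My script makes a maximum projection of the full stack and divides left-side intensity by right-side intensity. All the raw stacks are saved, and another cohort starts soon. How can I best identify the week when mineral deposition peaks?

The essential change is to remove the epidermis before your script projects anything. Each side of the jaw bears a disc and a row of breeding tubercles, whose dead, keratinized cap cells admit calcein. A maximum projection keeps the brightest voxel, whether it belongs to cap or bone, and throws away the depth that distinguishes them.

Your internal control cannot cancel this, because one side can shed its caps alone. That patch loses its staining within a day and regains it after 7–14 days, which could look just like injury followed by repair. Prestaining subtraction cannot correct it either.

1. At each session, position the anesthetized fish ventral side up and chart its tubercles under reflected light and fluorescence. Add a lateral view, and examine males and females alike.
2. Acquire from the skin surface into the dentary at constant settings, with the pinhole close to one Airy unit. Record reflection to locate the surface.
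3. Inspect XZ and YZ views, including those from your saved stacks. Tubercles appear as shallow hollow cones above the bone. Draw a boundary for every stack, because neither a fixed depth nor an intensity threshold is reliable.
4. Mask the epidermis, then project. Place matching left and right regions by landmarks, avoiding bone shaded by tubercles where possible.
5. For each side, calculate F = (mean bone − mean background) / mean standard. Take F after staining minus F before, and only then compare sides and look for the peak.
6. Export tubercle intensity separately and note any spawning. Reinspect masks whenever bone values mirror the caps, plunge on one side, or bounce back in one to two weeks.

This correction is reasoned from anatomy, and the size of the error is not established. Run your first cohort with and without masking, confirm the label's depth in terminal cryosections, and verify repair by histology or micro-CT.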